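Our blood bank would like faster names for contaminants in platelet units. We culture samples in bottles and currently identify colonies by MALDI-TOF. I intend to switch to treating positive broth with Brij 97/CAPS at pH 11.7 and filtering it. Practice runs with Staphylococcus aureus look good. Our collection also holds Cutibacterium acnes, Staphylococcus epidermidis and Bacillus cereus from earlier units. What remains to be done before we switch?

The main job is to establish that each contaminant tolerates the buffer. Success with S. aureus does not extend to every thick-walled organism. In blood cultures, C. acnes can fail completely and Neisseria meningitidis often fails, apparently because they lyse and wash through the filter. That explanation is thinly supported and results differ across laboratories, so test it with platelets.

1. Seed platelet-containing bottles with each species, including Escherichia coli as a positive control. Verify that their colonies identify.
2. Mix 1 mL of positive broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7. Pipette twenty times and leave for two minutes at room temperature.
3. Filter, wash three times and spot in duplicate. Add 0.5 µL of formic acid, dry, then add 1 µL of matrix.
4. For repeated failures, filter equal buffer-treated and saline-treated portions of a pure suspension. Compare spectra and microscopic counts. If only the buffer portion fails, change the chemistry without extending exposure.

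Meanwhile, keep subculturing untreated broth, and expect to need anaerobically grown colonies for C. acnes.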